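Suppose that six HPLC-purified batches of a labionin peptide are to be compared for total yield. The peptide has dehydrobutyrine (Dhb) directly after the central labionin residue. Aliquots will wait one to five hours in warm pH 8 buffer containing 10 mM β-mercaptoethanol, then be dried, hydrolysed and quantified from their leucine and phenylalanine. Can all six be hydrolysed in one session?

Contaminating protein is the common concern in amino acid analysis, but these batches are purified. The unequal waits attract attention because a ring-bound group is sitting with a potential reactant, and rings can hasten reactions by bending groups toward their product's shape. Labionin can activate this Dhb, probably in that way, so that over 70% gains thiol in five hours while linear Dhb remains unchanged. The aliquots may therefore differ considerably in adduct content, even if all are fully cyclized.

To bias the yields, however, addition would have to change what is measured. Modified and unmodified peptide release exactly the same leucine and phenylalanine. Hydrolyse all six together without matching their waiting times, divide each amino acid's amount by its number of residues per peptide, and compare yields as usual.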